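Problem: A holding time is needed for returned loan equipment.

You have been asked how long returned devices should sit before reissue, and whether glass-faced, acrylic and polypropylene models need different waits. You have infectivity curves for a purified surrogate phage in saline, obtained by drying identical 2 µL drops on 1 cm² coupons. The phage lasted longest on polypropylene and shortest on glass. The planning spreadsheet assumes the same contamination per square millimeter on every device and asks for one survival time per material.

**Likely trap:** The spreadsheet assumes equal surface density, which your drops probably did not provide. They spread on glass and bead on polypropylene, and virus deposited more densely stays detectable longer. Expect roughly a fivefold change in survival for a tenfold change in density. A wait based on a thin deposit on glass could therefore be much too short.

**Remedy:** Obtain survival times at the density the spreadsheet assumes.

1. Photograph 2 µL saline drops with a scale on each cleaned material, and measure their footprints.
2. Recalculate your existing starting densities as concentration × volume / wetted area. Using the coupon's 100 mm² makes unequal deposits look equal.
3. Rerun all materials at one density, several logs above detection and preferably at or above the planning value. Confine equal doses and volumes to equal marked areas, checking for retraction and leakage. Failing that, use concentration = target density × footprint / drop volume, and document the differing doses and drying times.
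4. Add a series at tenfold lower density on each material to show how sensitive the wait is to contamination level.
5. At fixed temperature and humidity matching the storeroom, sample from deposition to below detection. Fit log titer against log time, with curvature and without time zero. Find each crossing of a common detection limit and its confidence interval.
6. Chart log survival time against log density. Overlapping curves support one wait for all models, while separated curves support different waits. Confirm on one material that two dose and area combinations of equal density agree. Then enter the times at the planning density, carrying their uncertainty forward.

**Limits:** If the real concern is splashes of a given volume, keep the identical-drop results, state their densities and change the spreadsheet's assumption. Density matching on plastics is extrapolated from glass and coated glass, and drying speed may play a part. Soiled housings and fabric straps need their own testing before any wait is adopted.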